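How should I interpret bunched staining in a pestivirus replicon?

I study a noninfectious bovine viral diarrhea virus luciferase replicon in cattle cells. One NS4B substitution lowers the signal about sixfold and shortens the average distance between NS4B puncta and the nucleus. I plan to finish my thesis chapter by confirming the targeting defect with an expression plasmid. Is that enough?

A plasmid helps, but either result needs confirming during replication. In hepatitis C, some NS5A mutants cluster from plasmids yet appear normal in replicons.

Find two mutants in a functionally separate region with the same sixfold defect and similarly reduced protein. Compare luciferase at imaging divided by the early input reading, relative to wild type. Then image those replicons alongside yours and wild type. Bunching unique to yours is not explained by weak replication alone, while shared bunching leaves specificity unresolved. The evidence comes from hepatitis C and is mixed, so test its repeatability in your cells.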